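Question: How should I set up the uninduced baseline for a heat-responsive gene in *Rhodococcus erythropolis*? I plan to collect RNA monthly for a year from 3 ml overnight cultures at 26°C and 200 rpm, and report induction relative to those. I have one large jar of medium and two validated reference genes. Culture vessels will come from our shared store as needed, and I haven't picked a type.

Best answer: Your baseline will rest on an item that gets restocked during the project. Manufacturers control only the properties they specify, so a new delivery can shift a result while the label stays the same. In sugar analysis, for instance, an enzyme sold to remove fucose can make a chain seem to contain that sugar when it has none, probably because the preparation carries traces of another enzyme.

For you, the restocked item is the vessel. In *R. equi*, the vapA gene should be nearly silent at 30°C, but some plastic tubes lift its transcript roughly 70-fold above the level in glass. The mechanism is unknown, and one lot may do it while the next doesn't. Your gene may be unaffected, but a similar rise would shrink your induction ratios and look like a weakening heat response.

I would grow all starters, baselines and induced cultures in loosely capped glass, with 3 ml per 16 mm tube and three independent cultures per condition. If you want disposables, first run several from the lot beside glass at 26°C, matching volume, shaking and growth phase. Use them only if expression agrees within replicate scatter, note the lot number, and repeat the test whenever it changes.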